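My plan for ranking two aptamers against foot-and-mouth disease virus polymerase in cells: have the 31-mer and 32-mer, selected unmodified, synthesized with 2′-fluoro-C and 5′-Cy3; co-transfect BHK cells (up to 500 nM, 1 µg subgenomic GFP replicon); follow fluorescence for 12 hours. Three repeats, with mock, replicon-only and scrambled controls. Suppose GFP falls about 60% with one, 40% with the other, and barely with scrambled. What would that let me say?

If this ranking proved wrong despite clean controls, I would look first at the change in chemistry. Fluorinated cytidines and a terminal dye can alter an aptamer's fold or contacts, and a scrambled control cannot tell you whether the original affinity survived. But loss of activity should make the aptamers behave like scrambled, and both do considerably better. For the modifications to explain your result, they would have to abolish binding and leave both sequences with some other inhibitory activity that scrambled lacks. That is much less likely than retained binding. Unequal changes in affinity are plausible, but matter only if you extend the ranking to the unmodified parents.

The other place I would look is delivery. The top dose adds a substantial amount of RNA, which could compete with the replicon for transfection reagent. Provided scrambled has the same chemistry and dose, its small effect shows that this, along with general dye or oligonucleotide toxicity, contributes little. Differences in folding could still affect uptake or stability, and a roughly twofold difference in available aptamer could account for 60% versus 40%. With nearly identical lengths and shared chemistry, I would not expect a large uptake difference, and Cy3 gives you a rough check. Any stability advantage is itself part of performance in cells.

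You could say that both modified aptamers inhibit the replicon in a sequence-dependent way, consistent with targeting the polymerase, and that the one giving 60% is the more effective under these conditions, provided the gap holds across your repeats at matched doses. I would take that one forward. The ranking describes the molecules as synthesized, so claims about intrinsic affinity or the unmodified parents would need a binding or polymerase assay.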